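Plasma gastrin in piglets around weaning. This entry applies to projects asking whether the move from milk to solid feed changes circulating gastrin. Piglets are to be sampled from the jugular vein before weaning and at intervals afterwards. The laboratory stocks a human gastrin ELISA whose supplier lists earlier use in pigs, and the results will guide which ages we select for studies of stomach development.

1. Arrange plasma from about four pigs known to have high gastrin and four age-matched controls. This step matters most. In mice, one human kit reportedly failed to register an established elevation even though it had been used in that species before. That does not show that our kit fails in pigs, but it is a reason to test it. Animals on an approved acid-suppression protocol are a possible source, provided their rise is confirmed independently.

2. Give reference and study animals the same fast, agreed with the veterinarian for their age. Feeding stimulates gastrin release and could blur a difference between groups. Do not simply apply an overnight mouse fast to suckling piglets.

3. Use one tube type and one cold procedure throughout. A reasonable choice is to ice blood immediately, centrifuge cold and freeze plasma straight away at −80 °C. Reference samples can vouch only for samples collected as they were.

4. Reserve aliquots from every animal, so that a second assay can examine the same material.

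5. Run the reference plasma alongside the weaning series. Do not substitute spike recovery, because a kit's response to added peptide does not prove that it sees the pig's own hormone.

6. Include twofold dilutions of one high sample down to the normal range. These show whether the kit resolves modest changes as well as large ones.

7. Read the reference results first. Accept the kit if the groups differ by about the expected amount and the dilution steps are distinct. Otherwise, a flat weaning curve says nothing about the piglets.

8. After a failure, test the reserves with an assay validated for pigs, such as a suitable radioimmunoassay. If neither assay separates the groups, revisit fasting, handling and the reference animals. If only the second does, move the whole weaning series to it.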